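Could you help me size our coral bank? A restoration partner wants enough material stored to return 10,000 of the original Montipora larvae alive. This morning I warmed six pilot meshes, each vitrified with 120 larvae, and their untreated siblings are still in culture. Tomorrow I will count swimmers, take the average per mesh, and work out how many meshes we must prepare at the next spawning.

Check body size before scaling up. Vitrified larvae can apparently split into small, normal-looking swimmers, so your bank could hold half the whole-larva equivalents you expect, or fewer. Tomorrow, count only normally shaped bodies swimming forward. Measure about 100, plus 100 untreated siblings, using V = (4/3)πb²c, with b half the length and c half the width. If the warmed group's median is much lower, treat your calculated mesh requirement as a bare minimum, even with counts below 120. Evidence across species is sparse, so this measurement is your check for Montipora.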